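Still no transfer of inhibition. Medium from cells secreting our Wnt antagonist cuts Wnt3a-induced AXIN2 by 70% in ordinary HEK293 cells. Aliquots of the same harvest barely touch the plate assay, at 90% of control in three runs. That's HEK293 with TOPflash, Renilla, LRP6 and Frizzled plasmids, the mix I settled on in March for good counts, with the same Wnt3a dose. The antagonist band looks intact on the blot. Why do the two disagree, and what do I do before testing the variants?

The likeliest cause is the extra LRP6 and Frizzled in your reporter mix. The same harvest inhibits AXIN2 induction, so the antagonist is active, but that assay relies on endogenous receptors. Overexpressed LRP6 can signal without added Wnt, and surplus receptor can outnumber a DKK-type antagonist or compete with one that binds Wnt. The mix that gave you good counts may have bypassed the step you want to measure.

Run one plate with TOPflash and Renilla alone, with LRP6 added, with Frizzled added, and with both, balancing total DNA with empty vector. Give each set no Wnt3a, Wnt3a plus control conditioned medium, and Wnt3a plus antagonist medium. If inhibition returns without the receptor plasmids, you have your answer. High signal without Wnt3a points to ligand-independent activity, while a low baseline with resistant induction suggests receptor excess. Recombinant DKK1 at around 100 to 200 ng/ml is a useful positive control.

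If the reporter-only cells still resist, compare how the two assays are treated. Match the final percentage of conditioned medium and any preincubation, since small wells can easily end up with a lower dose. Then check timing, because an overnight reporter assay may outlast inhibition seen in a short AXIN2 experiment. Adding antagonist 30 to 60 minutes before Wnt3a and reading at both 6 to 8 hours and overnight will test that.

For the variants, drop the receptor plasmids and accept lower counts, provided induction is reproducible and well above background. You can recover signal with a smaller lysis volume, white plates or longer integration, or use a stable SuperTOPflash line. Choose a Wnt3a dose near half-maximal, and establish a dilution curve with the wild-type antagonist. Compare variants across that range at matched protein levels, so poor secretion doesn't look like lost activity. If the reporter still won't cooperate, AXIN2 qPCR already works and is practical for a modest panel.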